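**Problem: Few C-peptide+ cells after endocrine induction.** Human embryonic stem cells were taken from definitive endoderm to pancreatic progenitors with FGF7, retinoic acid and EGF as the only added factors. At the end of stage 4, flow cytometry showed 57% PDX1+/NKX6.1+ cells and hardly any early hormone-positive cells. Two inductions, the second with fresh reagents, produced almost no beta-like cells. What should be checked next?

Without BMP inhibition, PDX1+/NKX6.1+ cells can carry an intestinal program that accompanies poor endocrine yield. Neither reading excludes this. Co-stain stage 4 cells for PDX1, NKX6.1 and CDX2, with definitive endoderm as the negative control, and divide triple-positive cells by all PDX1+/NKX6.1+ cells. If that share is high (no cutoff is validated), try 50 ng/mL Noggin throughout stages 2–4. Evidence is limited, so keep the change only if C-peptide+/NKX6.1+ yield beats your original recipe. Lower CDX2 is insufficient, since LDN193189 in stage 2 alone can lower it without improving induction.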